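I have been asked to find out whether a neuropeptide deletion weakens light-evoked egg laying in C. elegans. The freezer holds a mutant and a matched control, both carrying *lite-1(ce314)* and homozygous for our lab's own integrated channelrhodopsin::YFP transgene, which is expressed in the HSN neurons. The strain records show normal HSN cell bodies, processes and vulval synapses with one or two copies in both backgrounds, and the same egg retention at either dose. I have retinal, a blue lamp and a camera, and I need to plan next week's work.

I will compare the two homozygous stocks directly, staged and tested side by side.

I would plan differently with *wzIs30*. Two copies of that transgene disrupt HSN development in some animals, and a mutant may be more susceptible than its control. Low counts could then reflect damaged neurons while looking like a signaling defect. In that case I would mate transgene-homozygous males to otherwise identical hermaphrodites lacking the transgene and assay the heterozygous daughters.

Our insertion is a different one, and the records already answer the question that matters. Its dose affects neither HSN anatomy nor egg retention, even in the mutant. Fresh crosses would cost days and remove nothing, so my plan is the ordinary one.

1. I will confirm the deletion by PCR and grow both stocks well fed at the same temperature.
2. I will pick late L4 hermaphrodites, so that all animals are the same age at testing.
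3. I will keep about 20 of each genotype on all-trans retinal in the dark for 24 hours, with equal groups on plates without retinal.
4. I will have someone code the plates, and I will alternate between groups during the session.
5. I will film each animal during 60 seconds of blue light at a fixed intensity, recording the egg count and the time to the first egg.
6. I will report counts, latency and the fraction of nonresponders, and repeat the assay on separate days.

The groups without retinal will show whether laying depends on the channel. If the mutant lays fewer eggs on retinal, I will conclude that the gene contributes to the evoked response, and propose a rescue to confirm it. If it lays normally, I will remember that serotonin could be covering for the peptide, which a double mutant with *tph-1* would test.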